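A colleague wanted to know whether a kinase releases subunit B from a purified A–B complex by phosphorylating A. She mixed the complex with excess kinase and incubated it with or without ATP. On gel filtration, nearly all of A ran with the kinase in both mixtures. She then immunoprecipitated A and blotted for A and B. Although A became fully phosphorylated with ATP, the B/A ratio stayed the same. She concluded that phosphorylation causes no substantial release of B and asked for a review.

Her choice of bait is sound, and so is her reading.

An unchanged subunit pulldown can mislead when a kinase occupies only a sliver of an abundant complex. The bulk signal falls by about f × d, where f is the fraction bound to kinase and d is the proportion of those complexes that lose a subunit. When f is tiny, even complete loss is invisible, and one should pull down the kinase and measure the subunit ratio there.

Here, however, nearly all of A travels with the kinase in both conditions. With f close to 1, losing B from half of the bound complexes would roughly halve her ratio. An antibody against the kinase would collect essentially the same molecules she has already examined.

She can finish the work in the usual way:

1. Keep A as the bait, with equal amounts of complex and identical washes in both conditions.
2. Run the inputs to confirm that neither subunit degrades during incubation.
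3. Include an IgG control to show that B does not simply stick to the beads.
4. Quantify A and B within the linear range of detection, using a dilution series to check that a partial loss would show.
5. Divide B by A in each eluate, then divide the ratio with ATP by the ratio without it. A value near 1 means that the association is retained.
6. Repeat with independent reactions and report the spread, which sets the smallest loss she could have detected.

If those routine checks hold, she can report that phosphorylation does not appreciably release B from the purified complex under these conditions. There is no need to redesign the experiment.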